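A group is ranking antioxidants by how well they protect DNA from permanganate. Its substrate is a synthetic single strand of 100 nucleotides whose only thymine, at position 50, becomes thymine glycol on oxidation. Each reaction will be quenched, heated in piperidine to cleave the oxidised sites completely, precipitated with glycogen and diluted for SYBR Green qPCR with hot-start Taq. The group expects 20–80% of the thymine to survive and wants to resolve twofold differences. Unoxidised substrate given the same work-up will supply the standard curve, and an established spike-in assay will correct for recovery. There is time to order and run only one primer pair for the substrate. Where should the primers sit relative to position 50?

The assay has to distinguish intact strands from strands cut at position 50. Piperidine removes the damaged nucleoside and leaves two pieces, roughly positions 1–49 and 51–100. The natural design puts a primer on each side, so that only an unbroken strand supports exponential amplification.

If that design gave a false ranking despite careful work, the likeliest cause would be signal lost through damage elsewhere in the amplicon. Permanganate can attack guanine and cytosine, and unoxidised standards would not correct for this. However, it strongly prefers thymine in single-stranded DNA, and a dose leaving 20–80% of that thymine intact is mild. Some background could accumulate across many bases, which favours a short amplicon, but I would not expect it to reorder substantially different antioxidants.

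Could the fragments rebuild a template instead? The reverse primer will copy the downstream piece, but that copy stops at the break and contains no forward primer site. It also has no overlap with the upstream piece, whose terminal phosphate blocks extension anyway. These copies accumulate only linearly. A primer straddling position 50 would be less safe, since partial annealing could bridge the break and restore the missing sequence.

Polymerase bypass of thymine glycol does not matter when cleavage is complete. Background piperidine damage is shared by the standards, and precipitation losses are covered by the spike-in. The signal window is narrow, with 80% and 20% survival about two cycles apart, but a twofold difference is one cycle, comfortably above ordinary replicate scatter. Primer dimers could resemble such a short product, although abundant synthetic template should amplify well before they appear.

I would order one pair flanking position 50, with neither primer covering it, placing the forward primer at about positions 21–42 and the reverse complementary to about 58–79. The ends can shift slightly to match melting temperatures, giving a product near 60 base pairs. I would include a no-template control to confirm that dimers contribute negligibly. I am confident this placement will resolve twofold differences in survival.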